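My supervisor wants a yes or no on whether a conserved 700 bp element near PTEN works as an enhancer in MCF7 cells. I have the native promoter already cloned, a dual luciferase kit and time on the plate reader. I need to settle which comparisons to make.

Most people would compare the stock SV40-ended reporter with and without the element. But with this promoter in MCF7, that signal can stay flat or sink even when an enhancer boosts a reporter ending in the weak proximal polyadenylation site. Improved processing is the likely, unproven explanation. I'll therefore run the comparison with each ending and divide the firefly-normalized fold changes, proximal over SV40, looking for a ratio convincingly above one. I won't answer no until I've also perturbed the genomic element and measured PTEN isoforms in resting and acid-treated cells.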